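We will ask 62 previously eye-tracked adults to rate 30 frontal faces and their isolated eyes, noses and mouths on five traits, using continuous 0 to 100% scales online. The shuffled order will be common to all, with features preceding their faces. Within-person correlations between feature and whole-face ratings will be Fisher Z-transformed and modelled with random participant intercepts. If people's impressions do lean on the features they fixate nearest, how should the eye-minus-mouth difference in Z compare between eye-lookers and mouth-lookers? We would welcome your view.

Let's start with one person. We correlate their eye ratings with their whole-face ratings, do the same for mouths, and subtract the Z values. If their impression of a face draws heavily on its eyes, the eye ratings should track it more closely, pushing that difference up.

Now we can ask what else the slider does. Some people habitually use its ends, but stretching ratings around their mean leaves a correlation unchanged. Nearly binary responding loses some information, though it should affect both correlations similarly. To create our effect, the habit would have to follow gaze preference and also act differently on eyes and mouths, which is unlikely. Subtracting within each person removes much of any general difference in consistency, as the random intercepts do in the model.

Cropping also removes context, and an isolated mouth may convey some traits better than isolated eyes. Likewise, the common order can add carryover between ratings, and seeing features first may prime the whole face. These could shift the overall balance between eyes and mouths, but both groups get the same crops and sequence, so a reversal between groups is implausible. Finally, home screens change the size of the faces, which could shift fixation somewhat. Individual preferences for looking high or low are fairly stable, so we would expect some dilution at most.

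So, if impressions lean on the features fixated, the eye-minus-mouth difference in Z should be larger in eye-lookers than in mouth-lookers. We would test that as the interaction between feature and gaze preference. The difference need not be negative in mouth-lookers or positive in eye-lookers, because one feature may be more informative for everyone. The prediction is that eye-lookers sit further towards the positive end.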